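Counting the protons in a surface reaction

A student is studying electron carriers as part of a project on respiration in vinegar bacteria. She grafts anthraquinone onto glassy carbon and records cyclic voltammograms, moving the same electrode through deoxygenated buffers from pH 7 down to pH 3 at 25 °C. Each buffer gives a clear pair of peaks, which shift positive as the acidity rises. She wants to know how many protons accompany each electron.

A surface wave reports on molecules in the state they adopt on the electrode. For proteins this calls for caution, because acid that is harmless in solution can permanently inactivate an adsorbed film, probably by altering its fold. Anthraquinone, however, is a small molecule with no fold to lose, so the ordinary series on one electrode is appropriate. Average the anodic and cathodic peak potentials in each buffer, plot these midpoints against pH, and divide the slope by −59 mV per pH unit. The result is the number of protons per electron.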